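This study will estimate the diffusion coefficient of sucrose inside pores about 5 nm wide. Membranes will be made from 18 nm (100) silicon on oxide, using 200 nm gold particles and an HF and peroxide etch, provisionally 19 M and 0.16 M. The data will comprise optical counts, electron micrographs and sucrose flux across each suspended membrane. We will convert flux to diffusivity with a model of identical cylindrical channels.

**Geometry will be secured first.** The model takes open area as Nπr² for N pores of radius r. The provisional bath, although HF-rich enough for bulk silicon, lets gold cut sideways through thin films. One slit measuring 5 nm by 1 µm has the area of about 250 intended pores and would greatly inflate the apparent diffusivity.

**Peroxide will therefore drop to about 20 mM.** HF stays at 19 M, using freshly combined water, 49% HF and 30% H2O2 (160:320:1 by volume). With backside oxide protected, chips receive 10–20 µL for about 60 seconds. Full HF precautions are mandatory because minor skin exposure can kill.

**Each batch must qualify.** Because this bath is only loosely characterized, we will survey a test chip across SEM fields spanning several micrometers. Slits will trigger refabrication with peroxide halved and HF fixed. Acceptance requires circular oxide undercuts by differential interference contrast, regardless of occasional surface tracks.

**Only accepted membranes will be fitted.** N will come from counting undercuts that open through the oxide, and r will come from TEM.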